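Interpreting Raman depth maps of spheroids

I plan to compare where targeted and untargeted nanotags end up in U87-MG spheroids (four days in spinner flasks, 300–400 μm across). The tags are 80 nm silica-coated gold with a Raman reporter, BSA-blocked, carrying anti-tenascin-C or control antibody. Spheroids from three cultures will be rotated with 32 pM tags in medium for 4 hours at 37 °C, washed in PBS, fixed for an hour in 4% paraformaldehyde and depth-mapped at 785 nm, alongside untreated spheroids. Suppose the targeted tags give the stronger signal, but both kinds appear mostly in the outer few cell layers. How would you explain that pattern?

Before attributing the rim to transport, I would consider light loss. Your centres lie 150–200 μm deep, where scattering could weaken signal severalfold or more, so the gradient won't be quantitative. However, attenuation alone gives a progressive fade from top to bottom and is unlikely to confine signal to a few cell layers. A bright ring around the equatorial plane, or in a cut section, would confirm the shell.

Exposure could also be limiting, but an 80 nm particle would diffuse that radius in free medium in roughly an hour or less. Remaining near the surface after four hours therefore implies strong hindrance. Your dose is about 2 × 10¹⁰ particles per millilitre, and raising it would probably mostly brighten the rim. Longer incubation might add modest depth.

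The likeliest explanation is restricted penetration. Both tags are large relative to the narrow, matrix-filled spaces between cells, and outer cells also endocytose them. Binding to tenascin-C retains more targeted tags through washing, which gives the stronger signal without carrying them deeper. Because control tags stop in the same region, trapping by antigen is unlikely to be the main barrier. I would conclude that, at this dose and time, targeting improves accumulation while particle size and tissue packing limit depth.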